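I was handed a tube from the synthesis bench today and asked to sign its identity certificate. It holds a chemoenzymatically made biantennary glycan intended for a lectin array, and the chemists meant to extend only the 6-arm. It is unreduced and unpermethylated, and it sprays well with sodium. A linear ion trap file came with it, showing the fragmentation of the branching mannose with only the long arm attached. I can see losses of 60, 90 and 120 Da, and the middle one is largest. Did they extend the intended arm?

My first impulse is to read the big 90 Da loss as 1→3 and fail the batch. Before I can interpret it, though, I need to know how that ion was made, so I will look up the precursor list in the file.

If the core went last, a 1→6 linkage should give roughly 5:3.5:1. If the short 3-arm went last, the very same compound should give roughly 4:6:1. A correct product could therefore have exactly the tallest peak that worries me.

Next I will divide the 90 Da intensity by the 60 Da intensity, expecting about 0.7 or 1.5 for those two routes. I will call the linkage 1→3 only if the 90 Da loss beats both others at least fivefold. Something above my route's range but short of that would make me suspect a mixture.

Then I will acquire both cleavage orders from the intact glycan. Switching between the two 1→6 patterns would support the intended product. Since the ratios are empirical and thinly tested, I want a known standard run alongside. My certificate can name the main isomer, but it cannot rule out a minor one.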